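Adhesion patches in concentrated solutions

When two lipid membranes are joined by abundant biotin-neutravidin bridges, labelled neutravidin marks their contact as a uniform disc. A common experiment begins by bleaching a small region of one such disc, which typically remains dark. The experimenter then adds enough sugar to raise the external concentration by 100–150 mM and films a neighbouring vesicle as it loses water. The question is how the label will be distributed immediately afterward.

The correct prediction is a bright patch perforated by dark holes. Failure to recover from bleaching reveals slow diffusion, but does not establish immobility under force. Expelled water forms blisters that stretch the bridges, and this much stronger drive sweeps them unbroken into adjoining contact. Dense packing makes the blisters smaller and more peripheral, yet they still lose essentially all their label. To verify this, match holes to membrane domes and check that integrated, background-corrected linker fluorescence is preserved as they open. The check matters because evidence for such preservation remains modest.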